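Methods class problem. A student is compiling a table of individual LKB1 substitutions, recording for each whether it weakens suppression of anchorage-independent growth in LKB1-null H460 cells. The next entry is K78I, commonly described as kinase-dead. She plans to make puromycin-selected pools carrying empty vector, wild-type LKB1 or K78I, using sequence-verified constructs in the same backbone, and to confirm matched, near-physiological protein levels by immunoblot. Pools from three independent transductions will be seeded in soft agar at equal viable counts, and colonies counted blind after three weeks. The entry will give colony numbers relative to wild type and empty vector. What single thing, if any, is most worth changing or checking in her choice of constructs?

Let's start with what the entry has to say: whether replacing lysine 78 with isoleucine weakens suppression of colony growth. We need the mutant, a wild-type reference and a baseline without LKB1, and we have all three.

We might worry that K78I retains a trace of activity, or that it also disturbs binding to STRAD and MO25. That would tempt us to add a second kinase-dead allele, such as D194A. It would help if we were claiming that suppression requires catalysis, but our table records what each substitution does. Residual activity or altered binding is part of the K78I phenotype, and D194A would simply be another row.

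Could the mutant look weak because there is less of it? A severalfold shortfall could do that, and heavy overexpression could mask a partial defect, but she is confirming matched, near-physiological levels. Sequence verification and a shared backbone remove stray mutations and promoter differences. With no endogenous LKB1 in H460, we also have no resident wild-type protein for the mutant to interfere with.

Next we can compare the noise with the effect. An ordinary pool contains hundreds to thousands of independent integrations, so any one insertion site contributes little. If we suppose 200 colonies in an empty-vector well, counting noise is about 14 colonies, or 7%, well below a twofold suppression. Three independent transductions capture the variation between pools, while equal viable seeding and blind counting limit bias. Cells that silence wild-type LKB1 over three weeks could narrow the gap, but the wild-type and empty-vector arms show us directly how much range remains.

We find nothing in the choice of constructs that needs changing or further checking. The risk of a misleading entry from this set is low, and she should go ahead with empty vector, wild type and K78I as planned.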